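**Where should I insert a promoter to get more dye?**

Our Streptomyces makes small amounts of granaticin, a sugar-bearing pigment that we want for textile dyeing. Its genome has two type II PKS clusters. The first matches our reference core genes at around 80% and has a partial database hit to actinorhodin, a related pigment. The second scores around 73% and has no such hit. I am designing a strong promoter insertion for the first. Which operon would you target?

**Best answer:** Scores like these arise from aligning conserved backbone enzymes inherited by pathways with many different products. Partial database hits often rest on the same shared genes. The actual producer can therefore come second on every core comparison and miss the related pigment, so your promoter could end up in the wrong cluster.

Before designing it, use characterized granaticin deoxysugar and sugar-transfer proteins as tblastn queries across the genome. Find where a complete set lies together. If it is in the second cluster, alongside an intact minimal PKS, treat that cluster as making all of the dye, backbone included. There is then no reason to boost the first as a precursor source, unless a required function is absent or experiments implicate it.

This clue has a mixed record across laboratories, so confirm that a ketosynthase knockout removes granaticin and that complementation brings it back. Then try your promoter on a SARP family activator from the confirmed cluster, if it has one. Compare yields with an empty-vector control in several media.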